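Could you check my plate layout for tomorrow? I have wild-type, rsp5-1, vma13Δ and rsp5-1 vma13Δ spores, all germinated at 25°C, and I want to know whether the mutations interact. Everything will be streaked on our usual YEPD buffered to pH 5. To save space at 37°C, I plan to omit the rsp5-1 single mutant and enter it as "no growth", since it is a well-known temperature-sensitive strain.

Entering "no growth" would probably be wrong, and it would make a real interaction look like ordinary heat sensitivity. Your buffered medium suppresses rsp5-1, so expect it to grow at 37°C while rsp5-1 vma13Δ grows very poorly.

Give all four genotypes a sector on the same plate at each temperature. Also streak rsp5-1 beside wild type on unbuffered YEPD, where the mutant should grow at 25°C and fail at 37°C. Report an interaction if the double mutant does worse at pH 5 than multiplying the single mutants' relative fitnesses predicts.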